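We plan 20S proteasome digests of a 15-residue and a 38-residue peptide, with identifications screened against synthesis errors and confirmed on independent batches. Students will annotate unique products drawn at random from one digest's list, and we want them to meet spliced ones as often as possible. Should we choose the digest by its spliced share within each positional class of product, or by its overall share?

You're comparing scores across unlike samples, which misleads when a side property's contribution gets credited to something else. In ion-conductance microscopy, for instance, surface charge shifts the probe's hovering distance and gets read as thickness. Likewise, short substrates can seem especially prone to splicing, probably because more of their products retain an original end. Those run about half spliced, against 13% or so internally.

That may well happen here, but you aren't inferring anything about either sequence. A student's chance of drawing a spliced product equals the list's overall share, whatever produces it. Divide spliced products by all unique products, and use the digest with the higher value.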